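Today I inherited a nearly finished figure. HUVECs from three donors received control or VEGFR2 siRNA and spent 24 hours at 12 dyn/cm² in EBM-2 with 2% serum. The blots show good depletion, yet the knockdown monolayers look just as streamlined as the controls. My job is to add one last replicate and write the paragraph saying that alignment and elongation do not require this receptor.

Another identical replicate will not justify that paragraph. Normal morphology is what I should expect from this knockdown in EBM-2. In M199, losing VEGFR2 suppresses alignment and elongation, even without growth supplements, so our conclusion could hinge on which bottle filled the reservoir.

I will seed each donor at 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2. Four hours before starting the pumps, half the channels for each siRNA go into M199 and half into EBM-2, both with 2% serum and antibiotics. All will run for a day at 15 dyn/cm², which suits low-serum M199. Tie-2 siRNA should impair the response in both, though I must watch for those cells lifting in M199.

I need ellipse fits of more than 500 VE-cadherin outlines from five or more fields per channel. Using channel summaries of axis ratio and orientation, I will test whether medium changes the knockdown effect. The evidence for this medium effect is narrow and its mechanism unknown, so my paragraph will wait for our own data and name the medium beside each claim.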